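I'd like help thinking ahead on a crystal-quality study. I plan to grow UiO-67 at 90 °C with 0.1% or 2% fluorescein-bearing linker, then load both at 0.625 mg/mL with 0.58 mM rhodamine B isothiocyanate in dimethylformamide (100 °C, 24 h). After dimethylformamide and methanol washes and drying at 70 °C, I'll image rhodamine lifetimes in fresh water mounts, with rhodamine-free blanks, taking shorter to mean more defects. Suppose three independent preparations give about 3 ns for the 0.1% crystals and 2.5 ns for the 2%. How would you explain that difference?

Rhodamine enters the pores or binds at zirconium sites, washing removes the loosely held portion, and the remainder reports its surroundings. A fall from 3 to 2.5 ns requires an extra decay rate of about 0.07 per ns.

Fluorescein is an unlikely direct cause. Energy transfer runs from fluorescein to rhodamine, shortening the donor's lifetime rather than the acceptor's, and the blanks will reveal any fluorescein leaking into the rhodamine channel.

Retained rhodamine could also quench itself. The bath supplies roughly one dye per three linkers, so even a few percent uptake puts molecules within several nanometres. To explain the gap, however, the 2% crystals must retain more or cluster it differently under identical loading, which would itself suggest more voids or binding sites. This could amplify a structural difference, and a lower-loading comparison would show by how much.

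Finally, drying and water can damage UiO-67. Both sets share that treatment, and fresh mounts limit exposure, although some defects may arise after growth.

The likeliest explanation is that the bulky fluorescein linker disturbs framework assembly, leaving the 2% crystals more defective and their rhodamine more strongly quenched. The lifetimes rank the processed crystals, but do not give a defect count or identify the quencher.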